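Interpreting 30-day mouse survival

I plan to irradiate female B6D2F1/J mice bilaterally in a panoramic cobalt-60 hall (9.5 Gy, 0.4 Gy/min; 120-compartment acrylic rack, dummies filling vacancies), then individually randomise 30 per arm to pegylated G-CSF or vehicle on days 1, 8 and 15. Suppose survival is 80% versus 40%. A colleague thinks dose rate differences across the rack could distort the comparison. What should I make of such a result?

Your colleague's concern has a real basis, because survival after marrow-damaging irradiation falls steeply with dose. A 5% difference is nearly 0.5 Gy here, which could shift mortality appreciably if one arm occupied the hotter positions. However, bilateral exposure in a panoramic field, with dummies keeping scatter and attenuation even, should hold variation to roughly a few percent, which the facility's dose map can confirm.

More decisively, you randomise individual mice after irradiation, so each is equally likely to enter either arm whatever dose it received. To create a 40-point survival gap, the arms' mean doses would probably need to differ by several tenths of a gray. Even with a standard deviation of 5% between positions, the chance difference between two means of 30 would be only about 0.12 Gy, and the statistical test already allows for such chance imbalance. Uneven dosing could slightly blur the treatment effect, but it would not systematically favour the drug.

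I would read 24 of 30 survivors against 12 of 30 as good evidence that pegylated G-CSF improves 30-day survival under these conditions, consistent with faster neutrophil recovery. The estimated benefit is 40 percentage points, with a rough 95% interval of 17 to 63 points and a Fisher's exact p of about 0.003. Rack position is not a credible explanation, and your design can stand.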